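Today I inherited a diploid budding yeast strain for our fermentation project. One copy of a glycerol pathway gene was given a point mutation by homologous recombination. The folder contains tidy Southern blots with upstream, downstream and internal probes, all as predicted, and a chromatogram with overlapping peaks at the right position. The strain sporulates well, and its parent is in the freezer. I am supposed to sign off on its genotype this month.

What do I actually know? The mutation is there and its surroundings look right. But I cannot tell where the normal signal comes from. If recombination duplicated a region wider than those fragments, the targeted chromosome could carry both versions, and its homologue would cover for it. I have no good figure for the odds, but checking is cheap.

Sporulation separates the chromosomes, so I will dissect tetrads and genotype the colonies. Clean replacement should give two with only normal sequence and two with only mutant sequence. If the mutant haploids still show the normal band and base, there is an extra copy.

Should the mutant spores fail to grow, I will use qPCR on the diploid, with primers that amplify both versions. Twice its target/reference ratio, divided by the parent's ratio, should equal two. Three would send me to genome sequencing. I won't try to judge this from peak heights.

For now, my entry will say that the mutation is present and replacement is unconfirmed.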